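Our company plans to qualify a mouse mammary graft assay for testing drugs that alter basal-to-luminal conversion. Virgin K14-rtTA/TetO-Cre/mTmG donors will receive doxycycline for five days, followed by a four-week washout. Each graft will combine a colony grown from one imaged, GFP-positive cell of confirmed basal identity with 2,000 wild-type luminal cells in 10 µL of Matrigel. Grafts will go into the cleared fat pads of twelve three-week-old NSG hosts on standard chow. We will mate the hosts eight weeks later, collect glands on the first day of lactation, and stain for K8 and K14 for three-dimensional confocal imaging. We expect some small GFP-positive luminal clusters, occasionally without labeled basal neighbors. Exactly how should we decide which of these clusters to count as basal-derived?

In an intact gland, a luminal cluster without labeled basal neighbors is suspect, because stray K14 promoter activity or leaky Cre could have labeled a luminal cell directly. Requiring a basal neighbor makes sense when the identity of the first labeled cell is unknown.

Here it is known. Every reporter-bearing cell in a graft descends from one imaged, confirmed basal cell that was already GFP-positive. Neither the added luminal cells nor the hosts carry mTmG, so residual doxycycline, leaky Cre or K14 induction during pregnancy cannot create an independent green lineage.

Nor does isolation argue against basal ancestry. A basal cell can convert without leaving a basal daughter, and ductal growth and alveolar expansion can separate relatives. A neighbor requirement or size threshold would discard real descendants and could make a drug that alters proliferation or basal survival appear to alter conversion.

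Could the signal mislead? Lactating tissue autofluoresces and phagocytes can ingest labeled debris, but neither should give a continuous GFP membrane outline around a nucleated K8-positive epithelial cell. Cell fusion is possible but should be too rare to justify excluding clusters.

The remaining uncertainty is timing. Basal cells can acquire luminal features in culture, so some conversion might precede grafting. Those cells would still be basal-derived, although their conversion could not be attributed to a drug given afterward. Likewise, separate clusters need not represent separate conversion events.

Count every cluster of membrane-GFP-positive, K8-positive, K14-negative cells in the luminal layer as basal-derived, whatever its size and whether or not labeled basal cells lie nearby. Cells positive for both keratins share that ancestry but do not qualify as fully converted. Confidence in this assignment is high, and the isolated clusters are expected to be true descendants of the founder. If drugs will be given only after grafting, the one useful precaution is to stain parallel colonies for K8 at transplantation to estimate how much conversion has already occurred.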